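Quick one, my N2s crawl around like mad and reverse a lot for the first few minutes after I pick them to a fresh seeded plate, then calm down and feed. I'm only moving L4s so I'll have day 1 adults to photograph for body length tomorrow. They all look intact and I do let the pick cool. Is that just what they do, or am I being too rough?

That's just what they do. Being picked triggers an escape response, with faster crawling and extra reversals that fade over several minutes. If they settle and feed, your handling is fine, and it won't affect tomorrow's lengths. An injured worm would stay sluggish, move unevenly or leak at the vulva.

Staging matters much more, because they're still growing quickly:

1. Pick at the same point in L4, ideally when the vulva has its Christmas tree shape.
2. Keep them well fed at one temperature, and photograph each group after the same interval, such as 24 hours at 20°C.
3. Immobilize them all the same way, for example with 10 mM sodium azide on a 2% agarose pad, and image promptly, before drying or prolonged exposure changes their length.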